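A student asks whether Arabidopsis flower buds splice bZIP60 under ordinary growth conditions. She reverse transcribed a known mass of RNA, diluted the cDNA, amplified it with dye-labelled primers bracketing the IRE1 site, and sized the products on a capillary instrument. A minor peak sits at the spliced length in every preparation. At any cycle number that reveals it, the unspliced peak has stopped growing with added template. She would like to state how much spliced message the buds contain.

Start with what feeds the minor peak. Real spliced molecules contribute, but so can unspliced ones, probably because PCR miscopies their double hairpin. Thus apparent copies = real copies + background, and correct size and repeatability cannot separate the terms.

Genomic DNA contains no spliced molecules, so it isolates the background, as template-free blanks cannot. Amplify replicates at approximately the buds' unspliced input, using identical reagents and cycling, on the same run.

Next, find a scale. The ratio of spliced to total signal is inflated because the unspliced signal has plateaued. Instead, take about 1 to 1,000 copies of in vitro transcribed spliced RNA through the same procedure and fit area = a × copies + c over the linear range. A sample then has N = (area − c) / a.

Undoing the cDNA dilution D and dividing by m micrograms of RNA gives:

Spliced copies per microgram = N × D / m − B.

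Here B is the genomic signal converted to the same scale. Claim splicing only when the corrected value exceeds three standard deviations of B. Smaller values mean that none was detected above background, although lower activity remains possible.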